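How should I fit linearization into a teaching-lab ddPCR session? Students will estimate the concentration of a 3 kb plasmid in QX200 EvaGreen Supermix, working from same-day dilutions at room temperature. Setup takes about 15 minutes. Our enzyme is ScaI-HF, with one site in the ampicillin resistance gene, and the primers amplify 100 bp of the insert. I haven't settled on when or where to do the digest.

Best answer: Cutting through the target is the standard fear, but your site is in the backbone and your amplicon is in the insert.

The convenient method is to digest in the PCR mix itself. That takes an enzyme out of its usual conditions, where it may quietly underperform. HindIII-HF and BamHI-HF do just that in this supermix, leaving supercoiled plasmid that can cause rain and low counts. They need 37 °C, which is why an untried combination belongs on a gel first.

The problem requires an enzyme that cuts poorly in the particular mix at the particular temperature, and yours is known to cut in this one at room temperature. A little plasmid may stay circular, which is acceptable for a class estimate. Add 5.5 U of ScaI-HF per 22 µL reaction, allow the 15 minutes on the bench, and make droplets.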